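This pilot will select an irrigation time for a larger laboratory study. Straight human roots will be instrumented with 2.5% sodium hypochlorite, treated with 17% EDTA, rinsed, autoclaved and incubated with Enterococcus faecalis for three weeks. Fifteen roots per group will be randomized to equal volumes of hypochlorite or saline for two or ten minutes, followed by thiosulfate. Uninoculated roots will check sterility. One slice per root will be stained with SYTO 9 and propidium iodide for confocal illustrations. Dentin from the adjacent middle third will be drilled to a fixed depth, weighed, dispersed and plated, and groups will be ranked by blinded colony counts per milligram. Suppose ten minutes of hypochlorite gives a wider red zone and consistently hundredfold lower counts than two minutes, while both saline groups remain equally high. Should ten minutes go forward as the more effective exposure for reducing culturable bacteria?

The ranking rests on colony counts, so what matters is whether anything besides disinfection could separate the two exposures a hundredfold. Hypochlorite carried into the dentin suspension could keep killing after the nominal time, but thiosulfate follows both exposures and neutralizes it rapidly. Longer irrigation could remove more bacteria physically, but volumes are equal and the saline counts are equally high at both times. Randomizing fifteen roots per group makes anatomical differences an unlikely explanation for a consistent gap, and the uninoculated roots will reveal contamination.

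Hypochlorite also acts on the material being sampled. By dissolving collagen, a longer exposure could alter the weight of the drillings, though by nothing approaching a hundredfold, and lighter dentin would raise the count per milligram. By loosening biofilm, it could break clumps into more colony-forming units and improve their recovery. That too would make ten minutes look worse, so lower counts would have emerged in spite of it. Heat from drilling may kill some bacteria, but every group is drilled to the same depth.

The images are less secure. Propidium iodide reports membrane damage, and hypochlorite can degrade the nucleic acids that both dyes bind, so the most heavily treated dentin may appear dark. The width of the red zone is therefore a poor quantitative measure of killing. Here it serves only as an illustration and agrees with an independent, blinded count. Some injured cells may also survive without forming colonies, and others may persist beyond the drilled depth. Those possibilities would undermine a claim of sterilization, but the stated aim is to reduce culturable bacteria, which plating measures directly.

The difference is large, consistent and in the direction expected when a disinfectant has longer to diffuse into tubules. Ten minutes should go forward without additional controls. Confidence in that ranking is high for the sampled dentin of straight roots, even though the larger study may not reproduce the exact size of the advantage.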